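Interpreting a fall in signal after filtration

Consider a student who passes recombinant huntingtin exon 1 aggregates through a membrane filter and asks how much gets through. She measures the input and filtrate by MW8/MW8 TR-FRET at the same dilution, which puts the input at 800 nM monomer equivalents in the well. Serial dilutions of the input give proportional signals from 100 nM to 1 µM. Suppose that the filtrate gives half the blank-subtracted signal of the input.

The straightforward reading is correct: about half of the MW8-detectable aggregate was recovered. The calculation divides the blank-subtracted filtrate signal by the blank-subtracted input signal.

Such ratios become meaningless when samples are diluted to low nanomolar levels, because this unwashed assay detects aggregates only above roughly 40 nM, and intact material then looks like buffer. Here the input is at 800 nM and the filtrate corresponds to about 400 nM. Both lie within the student's proportional range, so she can report the recovery without changing the dilution or the assay format.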